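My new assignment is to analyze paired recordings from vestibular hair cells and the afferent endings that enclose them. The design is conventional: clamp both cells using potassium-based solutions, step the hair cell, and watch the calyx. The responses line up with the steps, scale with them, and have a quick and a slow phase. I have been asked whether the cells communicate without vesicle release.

First I must establish that a hair cell was still attached. With its seal broken, the stimulating pipette becomes a K+ applicator and can reproduce all those features, so timing and scaling prove little.

My strongest test is that electrode's current during the very same sweeps, before any leak correction. It must retain the cell's capacitive transients and nonlinear, voltage-gated behavior. Then I will compare the calyx's onset and offset jumps and fit its relaxation to a direct +10 mV step. Symmetric jumps and a time constant matching the evoked one favor artifact. Only verified pairs can support transmission.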